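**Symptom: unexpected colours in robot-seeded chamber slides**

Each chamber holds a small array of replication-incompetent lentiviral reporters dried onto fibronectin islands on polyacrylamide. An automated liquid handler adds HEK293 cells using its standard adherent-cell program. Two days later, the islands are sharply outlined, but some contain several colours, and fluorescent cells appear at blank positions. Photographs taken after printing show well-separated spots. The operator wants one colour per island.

Disable every chamber wash before seeding and after attachment. Such washes can spread vector that would otherwise remain mostly on its spot, so extra cycles may worsen the fault. On a fresh slide, dispense cells slowly in complete medium, pause for 30 minutes at room temperature without shaking, and incubate without aspirating. The gel keeps growth on the islands unaided. Evidence for this remedy is sparse, so run both programs on slides from one printing and compare the percentage of cells fluorescing at blank positions.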